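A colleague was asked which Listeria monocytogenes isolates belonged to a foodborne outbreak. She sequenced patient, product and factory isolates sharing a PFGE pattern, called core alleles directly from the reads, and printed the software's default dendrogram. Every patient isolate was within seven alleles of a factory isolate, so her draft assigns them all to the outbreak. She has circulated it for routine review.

The draft establishes similarity, but membership needs more work. Separate producers can harbor the same lineage, and an unrelated isolate may differ less from outbreak members than they differ among themselves. The seven-allele rule would accept it. If the dendrogram uses UPGMA, its assumption of equal evolutionary rates can repeat that error.

Please add known unrelated PFGE matches and an outgroup, then rebuild the tree by neighbor joining, which accommodates unequal rates. Change the input too, because assembly-free core calls can mislead even this algorithm. Use assembly-based calls or combine both kinds, ignoring missing loci pairwise.

After rooting on the outgroup, provisionally retain patients in the clade containing the factory isolates and epidemiologically linked cases. Confirm the grouping with whole-genome MLST or a whole-genome SNP tree, and weigh it with exposure and traceback records.

How often the default analysis fails is unknown, and neighbor joining carries no guarantee. The revision should therefore show that the unrelated controls fall outside and identify the variants that separate them.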